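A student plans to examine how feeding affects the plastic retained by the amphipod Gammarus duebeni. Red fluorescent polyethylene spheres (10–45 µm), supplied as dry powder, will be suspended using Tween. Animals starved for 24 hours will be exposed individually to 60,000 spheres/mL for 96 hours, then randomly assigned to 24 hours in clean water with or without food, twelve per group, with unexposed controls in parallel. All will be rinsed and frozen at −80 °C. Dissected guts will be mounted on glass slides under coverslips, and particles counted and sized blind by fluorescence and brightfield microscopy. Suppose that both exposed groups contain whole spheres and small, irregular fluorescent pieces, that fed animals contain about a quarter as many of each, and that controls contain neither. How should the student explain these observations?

We have two things to explain: why there are irregular pieces, and why feeding lowers both counts. The blank controls argue against natural fluorescence, so let's ask whether our handling could have broken the spheres.

Freezing and slide mounting were developed for biological specimens, and they preserve particle counts only if the particles tolerate cold and light pressure. Polyethylene generally does. Tween wets its surface without dissolving it, and at −80 °C it stiffens but has no internal water to freeze and split it. A coverslip rests mostly on tissue and liquid, and pressing would tend to flatten spheres before shattering them. Handling would have to break spheres routinely to explain the pieces, which is unlikely. An amphipod, by contrast, has mandibles and a gastric mill that grind material repeatedly.

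Could the pieces have arrived in the powder? Our unexposed controls cannot tell us. Sized spheres should contain little debris, so the animals would have to concentrate it strongly. That is the less likely explanation, and examining the stock, fresh and after freezing and mounting with a control gut, checks both concerns cheaply.

We should therefore explain the pieces as most likely produced by the amphipods fragmenting ingested spheres. Because feeding was randomised after exposure, both groups began with comparable loads, and the roughly 75% lower counts indicate that food pushed plastic through the gut faster. Spheres and fragments fell in proportion, so we have no evidence that food changed fragmentation or cleared either form preferentially.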